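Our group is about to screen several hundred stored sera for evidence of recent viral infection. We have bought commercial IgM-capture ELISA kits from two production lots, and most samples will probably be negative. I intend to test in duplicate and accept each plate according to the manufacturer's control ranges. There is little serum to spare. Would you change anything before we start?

Put an independently confirmed serum containing IgM against your virus on every plate, and accept negatives only when it reads positive. Pick a dependable weak positive, which will reveal fading sensitivity, and pair it with a negative serum.

The manufacturer's ranges may be insufficient because some positive and cutoff controls are biotinylated IgM. They need neither antigen nor detection antibody, so a plate incapable of detecting any patient can pass, with excellent duplicates. How many products share this weakness is unknown. You can test yours by omitting those two reagents and seeing whether the control signal survives.

Before thawing study material, try both lots side by side on 8 to 10 characterised sera, from negative through weak to strong. Set aside any lot that misses the positives, and tell the supplier.

During screening, plot the independent positive's optical density and cutoff ratio, with limits three standard deviations either side of the mean from good runs. Whenever it fails to read positive, discard that run's results and repeat with verified reagents.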